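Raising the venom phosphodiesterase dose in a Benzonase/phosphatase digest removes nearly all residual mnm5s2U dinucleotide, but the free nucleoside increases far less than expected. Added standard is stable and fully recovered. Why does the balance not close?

Most likely the dinucleotide is being converted to something you are not monitoring. With these enzymes, its cleavage apparently yields both free mnm5s2U and a product about 154 Da heavier, whose structure and yield are not established. A nucleoside spike bypasses cleavage, and its recovery only argues against loss or suppression of the free nucleoside.

Compare low-dose and high-dose digests by full scan, searching the whole chromatogram for m/z 304.096, about 458.1 (initially ±0.2) and 610.121 in positive mode. See whether 458.1 grows as the dinucleotide falls, and confirm it by isotope pattern, modified-base fragments and absence from an enzyme-only blank. Each form needs its own response factor, so peak area lost need not equal peak area gained, and the dinucleotide pool may have been smaller than it looked.

The other candidate is the 5′-monophosphate at m/z 384, so keep the early eluate out of the waste line. Give half the digest five to ten times more fresh alkaline phosphatase for 2 hours at 37 °C, around pH 8 and without phosphate or EDTA. If the nucleoside rises as the monophosphate falls, make that step routine.

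To establish the molar yield, collect the dinucleotide from a low-dose digest, quantify it by UV and digest it alone. If a deficit remains unexplained, search for longer fragments and desulfurized products. If the +154 product is substantial and cannot be calibrated, validate another digestion, such as nuclease P1 first, or report free mnm5s2U as a lower bound.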